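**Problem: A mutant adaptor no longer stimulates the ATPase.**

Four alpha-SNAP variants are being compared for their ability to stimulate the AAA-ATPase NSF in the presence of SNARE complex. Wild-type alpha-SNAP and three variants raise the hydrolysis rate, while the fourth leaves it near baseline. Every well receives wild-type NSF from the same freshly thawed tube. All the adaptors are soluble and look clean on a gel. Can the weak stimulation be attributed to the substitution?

Titrate the suspect adaptor beside wild-type alpha-SNAP, keeping the NSF stock you already have. A single concentration cannot distinguish an adaptor that is needed in larger amounts from one that stimulates poorly even at saturation.

When the mutations are in an AAA-ATPase itself, each variant goes through its own purification and may respond differently to the absence of nucleotide. That comparison calls for preparations made with and without ADP. Here, all the NSF comes from one tube and responds to the control adaptor, and alpha-SNAP is not a nucleotide-binding protein. The enzyme's purification history cannot explain the difference between wells, so the ordinary checks apply.

1. Measure the adaptor concentrations again and prepare matching dilution series. Hold NSF, SNARE complex, ATP, magnesium, temperature and the volume of storage buffer constant.
2. Include wells without adaptor to obtain the basal rate. Include wells without NSF to detect background phosphate and contaminating ATPases.
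3. Take initial rates from the linear part of each time course, subtract background, and divide by the amount of NSF.
4. Report the basal rate, the rate at saturating adaptor and their ratio. If the curve does not level off, state the highest concentration tested.
5. Test whether the variant binds SNARE complex and recruits NSF, using a pull-down under conditions that prevent hydrolysis. Run wild-type adaptor alongside it.
6. Check the variant's folding, for example by circular dichroism, and repeat the titration with an independent adaptor preparation.

Stimulation that recovers at high concentration suggests weaker binding. Normal recruitment with a low plateau suggests a defect in activating NSF. If the variant is folded and the defect repeats, attribute it to the substitution under these assay conditions.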